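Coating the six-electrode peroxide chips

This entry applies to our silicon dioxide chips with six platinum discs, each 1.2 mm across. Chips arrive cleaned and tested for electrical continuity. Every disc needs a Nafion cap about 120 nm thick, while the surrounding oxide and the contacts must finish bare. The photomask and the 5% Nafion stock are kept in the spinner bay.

1. Pattern **15–20 µm of AZ 4620**, starting on a spare chip. This choice matters most. Liquid depth is roughly dry thickness divided by solids volume fraction, here 120 nm / 0.003, or 40 µm. Tall walls probably divide the liquid while it still flows, whereas 1–2 µm resist risks a continuous sheet that drags caps off.
2. Add five parts isopropanol to one part stock. Alcohol can attack resist, but thick resist has tolerated this mixture.
3. Spread it by spinning for 3–10 seconds at 750–1000 rpm.
4. Bake for 20 minutes in the 120 °C convection oven to promote bonding.
5. Determine the liftoff solvent, soak and agitation on the spare, because baking can make resist harder to remove.
6. Profile the caps for height and rims, since wells may hold extra liquid. Correct the height through dilution or speed.
7. Count absent and joined caps. If caps join, apply less Nafion first, which preserves the deep wells.

These settings reflect one laboratory's experience, without a published comparison of resist heights, so repeat the checks for every new mask.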